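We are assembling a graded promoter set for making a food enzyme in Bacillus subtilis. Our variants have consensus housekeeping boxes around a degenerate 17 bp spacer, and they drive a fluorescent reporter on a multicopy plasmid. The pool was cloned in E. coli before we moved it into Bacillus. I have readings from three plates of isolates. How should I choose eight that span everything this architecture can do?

Your isolates may lack the top of the range. Those boxes also work in E. coli, so the strongest variants had two chances to be lost, and the remainder could still give a convincing spread.

Before choosing, make two comparison pools, one with a 15 bp spacer and one with the degenerate region but no boxes. Assemble all three in replicate, using equal DNA and the same batch of cells. At each host's transformation, estimate survival as library colonies divided by control colonies, and look for a deficit larger than the replicate scatter. Sequence several dozen isolates per pool. Motifs that are commoner than in the boxless pool may have rescued cells by weakening the promoter.

Reducing translation is no guarantee, because transcription or the RNA itself may do the harm. The evidence comes from one E. coli construct, so only your controls can settle the matter for Bacillus.

If yields and sequences agree, choose eight evenly spaced on a log scale. Otherwise, label the set as covering the recoverable range. Single-copy cloning is an unproven remedy, to be trusted only if both measures approach the controls.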